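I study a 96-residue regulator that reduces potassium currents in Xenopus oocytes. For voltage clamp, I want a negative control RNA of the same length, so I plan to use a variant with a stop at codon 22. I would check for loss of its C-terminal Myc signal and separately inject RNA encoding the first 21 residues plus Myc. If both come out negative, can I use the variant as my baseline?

Record from the variant before trusting it as a baseline. Any inhibition it retains would be subtracted from your regulator's effect.

Two negatives of that kind can conceal a fully active allele. Plasmid-expressed Puumala virus NSs with a stop at codon 21 still suppresses an interferon reporter at wild-type strength, probably by means of its short remaining peptide. Its tagged bands are absent, and a tagged version of that peptide is inactive.

To see whether your regulator shares this behaviour, prepare a nearly identical RNA with a stop at codon 2, and blot for Myc products from later starts. In one batch of oocytes, coexpress the channel with wild type, the empty vector transcript, the codon 2 RNA or your exact variant. Keep the variant's downstream sequence and fuse nothing to its peptide. Repeat in another batch. Smaller currents with the variant than with the codon 2 RNA mean that it is active, whatever the Myc fragment does. Inject that fragment only alongside an untagged equivalent.

Plan on the codon 2 RNA as your baseline once its blot is clear.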